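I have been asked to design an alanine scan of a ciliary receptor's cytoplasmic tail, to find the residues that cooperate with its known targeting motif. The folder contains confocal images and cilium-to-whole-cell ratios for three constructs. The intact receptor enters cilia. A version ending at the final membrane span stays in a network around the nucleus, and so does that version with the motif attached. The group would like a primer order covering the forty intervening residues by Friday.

The scan assumes that those forty residues contain a second trafficking element. Before ordering, I need to see whether the deletion took away the first lysine or arginine after the helix. That charge helps position the helix in the membrane, and losing it could hold the receptor in the endoplasmic reticulum despite a good motif.

If it is gone, I will add it back to both short constructs. That gives me neither addition, each alone, and both together. I will also pair the motif with a neutral residue to check whether spacing explains any improvement. Each gets a small tag at the opposite end.

If only the residue and motif together permit exit, the rest of the tail is dispensable for at least some export. A scan could still address efficient ciliary targeting, which I would judge against full-length and untargeted references. If nothing improves, larger elements and folding come next.

The precedent is partial rescue in a single receptor, but three extra plasmids are cheap beside forty. The primer order can wait.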